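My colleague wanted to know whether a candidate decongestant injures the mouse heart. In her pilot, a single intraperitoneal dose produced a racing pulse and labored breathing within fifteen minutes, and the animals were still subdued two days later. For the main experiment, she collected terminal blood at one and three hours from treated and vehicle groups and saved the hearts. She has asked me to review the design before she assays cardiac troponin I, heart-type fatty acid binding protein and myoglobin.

Sampling this early can mislead when a dose leaves mice looking healthy for days before they sicken. Damage may then take hours to begin, and markers can rise and subside before any signs appear. That situation calls for samples at about 24 and 48 hours, plus 6–8 hours if possible.

Her mice, however, had cardiovascular signs within fifteen minutes. There was no silent interval to search. Immediate signs point toward rapid injury, so her usual one- and three-hour collections are appropriate. She should go ahead as follows.

1. Confirm from the records that treated mice and their controls were bled at matching times by the same technique. A route other than cardiac puncture is preferable, because the needle itself can release heart proteins.
2. Run all three assays, and compare each treated group with the vehicle group from the same hour.
3. Look for agreement among the markers, giving troponin the most weight. The other two also come from skeletal muscle, so a rise in those alone would not establish heart injury.
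4. Examine the saved hearts, using electron microscopy on any tissue fixed in glutaraldehyde. Routine sections may look normal this soon after injury and should not overrule raised troponin.
5. State the collection times with the conclusion. A clear troponin rise over controls supports acute cardiac injury, while a negative result applies only to one and three hours.

Laboratories have had mixed results on how long these markers stay raised, and timing for one compound may not carry over to another. She can check whether her own values are still climbing at three hours, and run a longer time course if she later needs the peak or duration. For her present question, the design needs no change, and I recommend running the assays.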